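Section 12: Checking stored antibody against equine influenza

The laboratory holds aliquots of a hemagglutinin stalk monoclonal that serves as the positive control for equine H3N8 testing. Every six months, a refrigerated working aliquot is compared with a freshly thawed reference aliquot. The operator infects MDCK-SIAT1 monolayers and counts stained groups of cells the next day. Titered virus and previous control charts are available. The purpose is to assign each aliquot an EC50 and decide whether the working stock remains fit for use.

1. Make up the 0.5% Avicel overlay with antibody at the full final concentration for each well. This matters most because a focus needs spread as well as entry, and a stalk antibody may do most of its work while the focus is growing. Adding it only to the inoculum can make a sound aliquot seem around ten times weaker.
2. Use about eight threefold dilutions per aliquot, centered on the EC50 expected with continuous exposure. This range should capture both ends of the curve. Include untreated wells to define zero inhibition.
3. Preincubate virus with matching antibody concentrations until step 8 shows that this is unnecessary. The grounds for omitting it are limited to one antibody with human strains, and equine virus could differ.
4. Adsorb to confluent cells in 24-well plates for one hour at 37°C. Aim for 30 to 60 foci in untreated wells so that they stay distinct.
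5. Exchange the inoculum for the prepared overlay, incubate for 16 to 20 hours, and stain for nucleoprotein. This gives unchecked infections time to form clusters.
6. Score only groups of five or more infected cells. Counting lone cells would hide inhibition wherever virus entered but failed to spread.
7. Calculate 100 × (1 − treated foci / untreated foci) and fit it against log concentration. Judge the ratio of working to reference EC50 against the laboratory's acceptance limits.
8. Before simplifying, run continuous, overlay-only and washout exposures together, at least in triplicate. Take washout to about 100 times the usual EC50, since its curve may shift far. Divide each EC50 by the continuous value. Retire preincubation if the overlay-only ratio is within replicate variation of one. A high washout ratio confirms that antibody is needed during replication.
9. Record antibody timing and the scoring cutoff on the chart, because a change in either could be mistaken for deterioration in storage.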